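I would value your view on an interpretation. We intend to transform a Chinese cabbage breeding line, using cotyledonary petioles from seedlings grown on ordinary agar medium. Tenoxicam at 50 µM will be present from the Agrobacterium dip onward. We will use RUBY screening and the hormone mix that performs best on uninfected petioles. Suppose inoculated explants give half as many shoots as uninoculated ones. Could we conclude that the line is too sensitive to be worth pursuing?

Your conclusion assumes that the material has had its best chance, although its protection begins only with the stress and its medium was picked without it. Under those circumstances, a weakness of the procedure can pass for an inherent limit. Protection may come too late, and the conditions may favour the unstressed control.

Both apply to your petioles. Losing half the shoots to infection is ordinary, even for very regenerable lines. Tenoxicam does not improve matters at co-cultivation or shoot induction, and your NAA may be below what infected tissue needs. You would underestimate the line and might drop it needlessly.

Give the tenoxicam to the donor seedlings instead, at 50 µM in their germination medium, and leave it out from excision onward. Expect perhaps 40% more total shoots, though the evidence is modest and does not promise as many extra independent transformants. The reason may be that immunity has to be reduced before exposure. Check against solvent-grown seedlings with three replicates of 50 explants. Also run inoculated petioles on your present NAA and several higher concentrations, without changing cytokinin. Judge the line on its 25–30 day shoot counts under the best of those conditions.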